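Glance at inpatient heart attack records, and you might credit the country with lower mortality with better care. But if it bills emergency department deaths as outpatient visits, those patients never enter the table. The general trouble is that a sorting step, performed before counting, removes cases rich in the very outcome being counted.

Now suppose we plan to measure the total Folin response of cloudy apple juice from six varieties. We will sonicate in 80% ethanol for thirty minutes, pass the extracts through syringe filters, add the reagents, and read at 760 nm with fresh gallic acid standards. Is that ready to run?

Again we sort before we count, so anything travelling with the rejected portion vanishes from the total. Our filter is the billing rule, and the pulp may be the missing patients. Pulpier varieties could look undeservedly poor. In sea buckthorn juice, clearing first costs roughly a fifth to a third of the response, probably through compounds held on particles. For apple, that remains a suspicion.

You can't add these losses back from another register, and hard centrifugation is unlikely to spare them. Change the order instead. Resuspend, react the cloudy extract, and filter through 0.22 μm nylon just before reading, treating standards and blanks alike. Try both orders on split extracts, and keep your original plan only if they agree.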